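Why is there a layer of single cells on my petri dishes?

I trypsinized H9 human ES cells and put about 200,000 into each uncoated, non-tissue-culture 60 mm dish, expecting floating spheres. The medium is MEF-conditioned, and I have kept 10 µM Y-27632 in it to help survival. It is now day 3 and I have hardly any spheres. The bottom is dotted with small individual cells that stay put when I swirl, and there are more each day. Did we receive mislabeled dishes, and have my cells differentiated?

Accepted answer: Your dishes and cells are probably both fine. Sparse human ES cells in fibroblast-conditioned medium with continuous 10 µM Y-27632 attach to untreated polystyrene and self-renew mostly apart, so another sleeve of dishes should behave the same way.

The drug does more than aid survival. ROCK keeps myosin II active by inhibiting myosin phosphatase, and cell junctions need that activity. Blocking ROCK loosens them and also permits attachment, though how is unresolved. Medium and surface matter too. At your dose, cells in mTeSR fail to stick to this plastic, while cells in conditioned medium on Matrigel remain in colonies.

To check identity, stain for Oct3/4 and Nanog, and replate some on Matrigel without inhibitor, where colonies should return. If you keep the dispersed culture, split it every 3–4 days to about 10,000 cells/cm². Test three-germ-layer potential and karyotype too, since the evidence comes from one lab and does not cover chromosome stability.

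For floating embryoid bodies, use unconditioned medium, omit the inhibitor and seed about ten million cells per untreated 10 cm dish.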